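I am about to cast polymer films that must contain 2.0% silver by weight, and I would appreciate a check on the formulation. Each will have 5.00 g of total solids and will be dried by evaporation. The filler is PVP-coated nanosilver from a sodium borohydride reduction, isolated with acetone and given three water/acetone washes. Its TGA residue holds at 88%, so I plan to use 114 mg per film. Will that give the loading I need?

The residue from a filler made this way can contain sodium borate as well as silver, so 88% is the highest its silver content could be. Borate forms from borohydride, follows the particles through acetone washes and withstands heating. Your films might land nearer 1.7% than 2.0%, although the size of this effect is not well established.

First, have a weighed sample digested in nitric acid and its silver measured by ICP-OES. This determines your recipe.

Second, calculate the filler per film as 100 mg divided by the measured silver mass fraction. Adjust the matrix polymer to keep total solids at 5.00 g.

Third, set the result beside your TGA value. If they coincide, 114 mg is fine. If silver comes up short, have boron and sodium measured.

Finally, decide whether the films can tolerate salt. Coagulating a membrane in water can wash borate out, but your evaporated films should be expected to keep it. If that matters, dialyze the filler against water, dry it and repeat the silver measurement before casting.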